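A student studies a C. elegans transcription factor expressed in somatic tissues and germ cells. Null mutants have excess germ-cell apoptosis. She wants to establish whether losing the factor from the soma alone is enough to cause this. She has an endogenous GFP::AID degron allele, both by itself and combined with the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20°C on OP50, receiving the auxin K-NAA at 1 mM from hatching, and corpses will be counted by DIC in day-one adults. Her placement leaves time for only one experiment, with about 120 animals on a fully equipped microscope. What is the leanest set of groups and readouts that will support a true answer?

She will count corpses in animals carrying a somatic driver, but her claim is that the factor was lost from the soma while the germ cells kept it. Those can come apart. The eft-3 promoter is not inherently restricted to the soma, and the construct's specificity depends on its 3′ UTR and on poor transgene expression in the germline. A little TIR1 there, acting from hatching onward, could deplete the factor and reproduce the null phenotype for the wrong reason. We don't know that this happens here, and labs' results with this driver are mixed, but no corpse count could reveal it.

The GFP tag lets us check directly in the animals she is already mounting. She needs nuclear fluorescence in pachytene germ cells, where the deaths arise, measured separately from somatic nuclei, since a whole-gonad value would mix germ cells with sheath. Merely seeing some signal would miss partial depletion, so it must be compared with controls at identical settings. The somatic measurement also tells us whether a negative result simply reflects failed degradation.

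For groups, the degron-only strain on K-NAA covers effects of the tag and the compound, and gives the undepleted GFP reference. The TIR1 strain without K-NAA covers the driver and its background, and shows any auxin-independent degradation. An untreated degron-only group adds little, and the null phenotype is already established. Forty animals per group should resolve a clear excess. Slower development could distort counts, but ordinary staging from L4 handles that.

Run three groups of 40 stage-matched adults: degron plus TIR1 with and without K-NAA, and degron alone with K-NAA. Count corpses blind and quantify nuclear GFP in pachytene germ cells and soma in the same animals. Germline depletion is an unproven but real risk, so conclude that somatic loss suffices only if corpses exceed both controls, somatic GFP falls, and germline GFP stays at the degron-only level.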